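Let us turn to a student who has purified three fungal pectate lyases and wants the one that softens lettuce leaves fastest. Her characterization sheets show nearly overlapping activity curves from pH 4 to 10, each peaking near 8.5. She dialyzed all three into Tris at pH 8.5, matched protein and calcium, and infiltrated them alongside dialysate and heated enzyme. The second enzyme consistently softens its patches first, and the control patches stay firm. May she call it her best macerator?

A soft patch forms when an enzyme cuts the pectin that holds neighboring cells together. How quickly that happens depends on the amount of protein, its ability to attack the wall, and the fraction of its activity that the surrounding liquid permits.

That last factor can spoil a comparison. When candidates prefer different pH values, a common buffer lets some work at full speed while others barely work at all. We would then dialyze each into its own best buffer and give each a matching control.

Now recall her characterization sheets. The three curves coincide, and she worked at their common peak. If she picked a buffer for each enzyme individually, she would pick the same one three times. None of them has been handicapped.

So she reads the leaves in the ordinary way. Dose and calcium were equal, and neither the liquid nor the heated protein caused softening. She should report the second enzyme as the fastest of the three on lettuce at pH 8.5, and carry on with it.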